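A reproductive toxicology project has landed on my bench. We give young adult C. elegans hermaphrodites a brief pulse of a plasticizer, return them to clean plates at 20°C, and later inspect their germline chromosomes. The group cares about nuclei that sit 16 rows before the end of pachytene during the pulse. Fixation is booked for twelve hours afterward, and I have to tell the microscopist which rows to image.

A quick estimate of one row per hour would send the microscopist to row 4, past the nuclei we want. Movement slows as pachytene proceeds, so I must take each region separately. Reaching row 12 at the mid-pachytene rate of 0.79 rows per hour uses five hours. The remaining seven, at the late rate of 0.57, cover four rows. We should therefore image around row 8.

These rates are rough, and the chemical could alter progression or ovulation. I will photoconvert Dendra2-H2B nuclei at row 16 in exposed worms and check where they arrive.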